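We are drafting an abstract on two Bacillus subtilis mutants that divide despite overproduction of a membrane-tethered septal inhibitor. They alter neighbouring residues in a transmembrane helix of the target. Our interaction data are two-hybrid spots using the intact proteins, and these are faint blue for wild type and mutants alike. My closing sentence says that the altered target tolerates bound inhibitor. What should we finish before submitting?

Hold that sentence, because intact proteins can give unchanged colour even when septal recruitment is gone. With each mutation at the native locus, image tagged inhibitor alongside a division marker and score how many rings contain it. Verify comparable amounts of undegraded fusion. Then redo the spots, adding just the inhibitor segment sufficient for localization, provided a stable one exists. It need not inhibit division. Empty rings and weaker segment interaction, with normal cell length when inhibitor is absent, support impaired recruitment. Pursue tolerance if the inhibitor still arrives.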